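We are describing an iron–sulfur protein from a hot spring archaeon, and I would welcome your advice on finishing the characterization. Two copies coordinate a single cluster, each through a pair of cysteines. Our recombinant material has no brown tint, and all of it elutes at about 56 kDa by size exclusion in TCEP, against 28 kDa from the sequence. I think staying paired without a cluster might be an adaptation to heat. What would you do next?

I would first test whether the pairing survives metal removal. Zinc from the expression host could clamp those cysteines together, unseen and unaffected by TCEP.

Give the protein a night at room temperature in 100 mM dipicolinic acid plus 25 mM MOPS, pH 7.0, and compare its elution with untreated material at equal loading. Size a properly folded variant with alanine in place of the ligands too. Then remove the chelator and restore the cluster anaerobically. If both run as monomers and only wild type regains a colored dimer, the apo form is monomeric. Pursue heat adaptation only if pairing survives mutation and verified stripping.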